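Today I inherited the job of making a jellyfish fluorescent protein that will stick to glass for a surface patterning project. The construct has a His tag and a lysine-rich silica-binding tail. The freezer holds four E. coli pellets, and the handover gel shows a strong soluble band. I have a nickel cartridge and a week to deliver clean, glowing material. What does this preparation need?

That basic tail worries me. It could mask the tag, so even a quick, nuclease-treated load might mostly run through. I will bring the unspun lysate to 0.2% sarkosyl and mix it gently at room temperature for 15–18 hours. Then I will clarify, load, wash, elute with imidazole containing 0.2% sarkosyl, and dialyze out the detergent. Capture should improve without unfolding the protein. Because few scaffolds have been tested, I will keep an untreated portion, blot both flow-throughs, and compare fluorescence per mole of purified target.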